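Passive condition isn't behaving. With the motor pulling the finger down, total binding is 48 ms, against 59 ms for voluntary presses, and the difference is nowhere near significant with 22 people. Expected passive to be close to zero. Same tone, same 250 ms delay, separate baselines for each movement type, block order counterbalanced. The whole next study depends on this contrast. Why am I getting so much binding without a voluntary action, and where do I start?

Your passive binding may well be real. The movement still predicts the tone and appears to cause it, which can produce binding without intention. Less likely, people are pressing along with the motor, or its noise is biasing their judgments.

Start by separating action and tone shifts and putting a confidence interval on that 11 ms difference, since 22 people may leave room for a sizeable effect. Occasionally reporting the wrong event can inflate binding in both conditions, so if some judgments cluster at the other event's time, compare each person's fit under wrong-event, no-binding and causal-inference models.

Then pilot passive blocks with forearm EMG, masking noise and unpredictable movement onset, rejecting trials with muscle activity beforehand. If binding survives, add a block with tones timed independently of the movement. A collapse there points to prediction or perceived causation.

In that case, build the next study around contingency. If intention is essential, power for a difference of about 10 ms.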